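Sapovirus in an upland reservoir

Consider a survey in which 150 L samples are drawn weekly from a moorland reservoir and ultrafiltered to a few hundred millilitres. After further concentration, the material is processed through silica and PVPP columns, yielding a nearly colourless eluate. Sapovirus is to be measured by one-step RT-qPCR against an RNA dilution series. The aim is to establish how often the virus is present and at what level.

Moorland water is rich in humic substances, which ultrafiltration concentrates and even a colourless eluate may retain. Albumin alone offers little dependable protection for an RNA assay under these conditions. Reactions should therefore combine non-acetylated BSA (400 ng/µL) with T4 gene 32 protein (25 ng/µL), which can restore signal by one to two orders of magnitude. Support for this is slender, and findings differ among laboratories. The analyst should test it by adding equal amounts of sapovirus RNA to eluates and water, with and without the protein. A remaining gap above two cycles makes a negative result inconclusive.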